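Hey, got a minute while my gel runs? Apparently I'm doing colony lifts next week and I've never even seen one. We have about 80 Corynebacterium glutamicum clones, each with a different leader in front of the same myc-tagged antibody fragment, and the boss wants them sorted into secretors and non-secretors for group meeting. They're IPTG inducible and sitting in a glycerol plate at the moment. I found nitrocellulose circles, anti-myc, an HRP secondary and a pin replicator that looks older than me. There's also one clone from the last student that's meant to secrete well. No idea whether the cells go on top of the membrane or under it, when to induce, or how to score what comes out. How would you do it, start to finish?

I'd grow the cells on top of the membrane, then move it onto IPTG agar to induce. Secreted fragment sticks to the nitrocellulose beneath each colony, so you wash the cells off and treat it like a western. Allow five days, plus a few for liquid retests.

On Monday, pin the glycerol stocks onto BHI agar with your antibiotic and grow at 30 °C for two days. Sterilise the replicator with ethanol and a flame if it's all metal, and let it cool. Check that it fits your circles, as a standard dish only takes about 48 positions. Every membrane needs the last student's secretor and an empty vector control, plus a leaderless version if one exists, to show signal from lysis.

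On Wednesday morning, mark the membranes with pencil for orientation, lay them on fresh selective agar without bubbles, and pin the clones on in duplicate. Grow until spots are just visible, roughly eight hours, then move each membrane, colonies up, onto selective agar with 0.5 to 1 mM IPTG overnight.

On Thursday, photograph the growth, then rinse off all the cells in TBST, wiping gently with a gloved finger if needed. Skip any lysis step you see in colony lift protocols. Block for an hour in 5% milk in TBST, then give it an hour in anti-myc (typically 1:1,000) and an hour in secondary (about 1:5,000), with three five-minute washes after each antibody. Add ECL substrate, which you'll also need to find, and take several exposures.

Call a clone a secretor if both spots clearly beat the negative control, and grade it weak or strong against the known secretor. Mark blanks, poor growers and mismatched duplicates for retesting. Colony blots can miss real secretors even when the controls work, and only retesting will tell you how often yours does. If even the positive is blank, check the antibodies on a dot of any myc-tagged protein, then induce for longer.

That leaves Friday to start liquid cultures of the best few for a supernatant western, which will tell you whether the fragment is full length. Also grow and induce every marked clone and the controls in a deep-well block, then dot blot concentrated supernatants beside lysed pellets. Allowing for the concentration, a secretor has a clear share in the medium, beyond any lysis. Reserve "non-secretor" for clones that express but release nothing, or only a trace despite heavy expression. No expression means unresolved.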